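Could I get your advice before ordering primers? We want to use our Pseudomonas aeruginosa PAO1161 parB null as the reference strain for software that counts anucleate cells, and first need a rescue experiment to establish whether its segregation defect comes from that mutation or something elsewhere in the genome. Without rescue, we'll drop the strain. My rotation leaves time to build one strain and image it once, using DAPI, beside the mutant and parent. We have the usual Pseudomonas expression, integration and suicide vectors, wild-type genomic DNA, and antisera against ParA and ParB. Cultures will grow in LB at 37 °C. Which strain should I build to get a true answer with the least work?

The weak point in this design is that failure to rescue condemns the strain, with no second attempt. The construct must therefore be unlikely to fail for reasons of its own.

A parB expression plasmid is the quickest build, but it does not meet that standard. Partitioning depends on the balance of ParA and ParB, and excess ParB can itself disturb segregation and growth. Anucleate cells could then mean either wrong dosage or a second mutation. A blot would reveal overexpression without telling you which explanation was right. Single-copy integration narrows the dosage problem, but parB normally sits downstream of parA in an operon, and a transplanted copy need not reproduce that expression. It would also leave any local effect of the lesion on the parA transcript uncorrected.

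Repairing the native locus restores promoter, copy number and translational context together, while leaving the rest of the mutant genome in place. It cannot separate loss of ParB from polarity, but you are asking only whether the defect comes from this lesion or from elsewhere. The cost is a second crossover and some screening, probably about an extra week. The segregation defect should not prevent recombination, and any growth advantage of the repaired cells works in your favor.

One imaging session should suffice, since a few thousand cells per strain readily distinguish a defect of a few percent from a near-zero background. Growth in LB and DAPI staining are shared with both controls, so neither should mimic rescue.

Restore wild-type parB at its native locus in the null, using a suicide vector carrying a genomic amplicon with about 700 bp either side of the lesion. Confirm the clean replacement by sequencing a PCR product from primers outside those arms, and image all three strains at matched exponential density. Keep the mutant if repair restores parental counts. I am confident this gives an interpretable answer.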